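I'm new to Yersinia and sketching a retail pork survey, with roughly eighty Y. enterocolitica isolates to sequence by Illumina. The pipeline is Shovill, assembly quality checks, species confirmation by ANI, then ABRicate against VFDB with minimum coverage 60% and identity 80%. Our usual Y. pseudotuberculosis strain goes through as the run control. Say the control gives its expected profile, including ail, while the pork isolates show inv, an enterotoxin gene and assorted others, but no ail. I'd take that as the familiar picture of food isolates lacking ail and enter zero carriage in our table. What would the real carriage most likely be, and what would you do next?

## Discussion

Zero is biologically believable, because retail isolates are often dominated by biotype 1A, which usually lacks ail. But pigs are also the main reservoir of pathogenic 4/O:3 strains, which carry it, so I would ask whether your pipeline could have seen those.

Assembly failure is an unlikely explanation across eighty genomes that passed quality checks, since ail is short and should assemble readily. It is chromosomal, so losing the virulence plasmid in culture would not remove it. ANI takes care of misidentified species, and 60% coverage is forgiving.

That leaves the identity cutoff and the reference sequence. ABRicate uses the VFDB core set, which holds representative sequences and does not cover every species' version of a gene. The ail of Y. pseudotuberculosis is nearly identical to that of Y. pestis, whereas the Y. enterocolitica version is divergent enough to risk falling below 80% nucleotide identity. If your database represents ail with the Y. pestis sequence, the control would pass while every true pork positive could be silently discarded. I cannot confirm which entry your copy holds, but your control does not exclude this, and finding inv says nothing about the ail reference.

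The enterotoxin hit offers a clue, since ystA normally accompanies ail in pathogenic lineages, while ystB points to biotype 1A. I would therefore expect real carriage to be close to your ystA-positive fraction. Most likely that is a minority above zero, though it could be large with tongues, offal or isolation methods favouring O:3. I am much surer that the zero is unverified than of any percentage.

Hold off on the table entry and search the assemblies again with a Y. enterocolitica ail sequence, including a known positive genome such as strain 8081 as the control. Report the count from that search.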